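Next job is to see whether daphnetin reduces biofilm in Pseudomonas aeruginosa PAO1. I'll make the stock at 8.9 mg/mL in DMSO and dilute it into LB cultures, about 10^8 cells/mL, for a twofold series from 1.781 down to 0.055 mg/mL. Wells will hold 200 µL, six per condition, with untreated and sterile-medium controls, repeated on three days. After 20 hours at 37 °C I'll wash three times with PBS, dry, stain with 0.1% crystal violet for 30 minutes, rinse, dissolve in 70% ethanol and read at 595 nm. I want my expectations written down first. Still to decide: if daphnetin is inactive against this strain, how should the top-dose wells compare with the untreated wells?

The expectation depends on everything that enters the wells with the daphnetin. Reaching 1.781 mg/mL from an 8.9 mg/mL stock is a fivefold dilution, so each 200 µL top-dose well contains 40 µL of DMSO, or 20% by volume. Unless solvent is equalised, the series carries about 20, 10, 5, 2.5, 1.25 and 0.6% DMSO, while the untreated wells contain none.

For the top wells to match the untreated ones, PAO1 would have to be indifferent to that much solvent. It generally tolerates 1 to 2%, although biofilm can shift even there. Growth is substantially impaired at around 10%, and 20% should largely or completely stop it. The starting inoculum may leave a few attached cells, but it will not build a normal 20-hour biofilm. The accompanying 20% dilution of the LB is minor by comparison. Because solvent and compound decline together, DMSO alone could generate a convincing dose response on all three days, and neither planned control would expose it.

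Precipitated daphnetin could retain some stain and raise the top readings. After three washes this is unlikely to replace the signal from a full biofilm, and cell-free wells containing compound would measure it.

The expectation to write down is that, even if daphnetin is inactive, the top-dose wells will stain far less than the untreated wells, probably close to the sterile blank. An inactive compound should instead match a control containing the same DMSO concentration, although at 20% both will be too low to be informative. Prepare a much stronger stock if solubility permits and hold DMSO constant at about 1% or less. The top dose would then require about 178 mg/mL, so it may have to be dropped, and the present stock supports only about 0.089 mg/mL. Read culture turbidity before washing to distinguish reduced growth from reduced biofilm.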